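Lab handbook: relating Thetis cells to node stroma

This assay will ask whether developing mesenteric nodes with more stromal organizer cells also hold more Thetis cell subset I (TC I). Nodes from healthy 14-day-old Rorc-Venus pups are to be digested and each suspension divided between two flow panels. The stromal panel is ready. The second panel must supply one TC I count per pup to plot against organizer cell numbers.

1. Count TC I without requiring any RORγt signal. About 40–50% of them are Venus-negative in these nodes, and most of those also go unmarked by RORγt-Cre. A correlation built on reporter-positive counts could track expression instead of abundance.

   Why do both labels miss them? TC I have the least RORγt protein of the four subsets, so expression in them and their progenitors is probably too faint or fleeting to register. The missed cells may instead never have expressed it. The following steps hold in either case.
2. Take live, single, CD45-positive cells. CD45 is useful in this stroma-rich digest because neural and some stromal cells share NCAM1 with TC I.
3. Clear away unrelated lineages by gating out cells positive for TCRβ, TCRγδ, CD19, B220, NK1.1, Ly6G, CD88 or Ly6C, or high for Siglec-F.
4. Count the MHC class II-high, NCAM1-positive cells, since NCAM1 leaves conventional dendritic cells behind.
5. Record the Venus-positive and Venus-negative fractions to keep expression visible, and plot the total against organizer numbers.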